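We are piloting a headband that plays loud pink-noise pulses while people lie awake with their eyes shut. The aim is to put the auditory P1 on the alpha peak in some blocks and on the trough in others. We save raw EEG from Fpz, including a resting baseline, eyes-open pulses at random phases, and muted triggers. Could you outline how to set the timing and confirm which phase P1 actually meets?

A quick analysis could tell you that both conditions reach nearly the same phase at P1, and make a working headband look faulty. Zero-phase filtering mixes roughly 200 ms of past and future signal, so later evoked activity probably leaks backward. Half a cycle of separation can shrink to a few tens of degrees within 60 ms, even when onset phases are correct.

1. Find each person's alpha frequency f in the eyes-closed spectrum after removing the 1/f trend. Get P1 latency L, in seconds, from the eyes-open random-phase pulses.
2. With peaks at 0°, aim for an onset phase of (desired P1 phase − 360° × f × L) modulo 360°.
3. Most importantly, measure phase with the endpoint-corrected Hilbert transform. Take one raw window ending at onset and another ending at L. Fourier transform each, zero its negative frequencies and double its positive ones. Multiply by the complex response of a causal band-pass covering 0.75f to 1.25f, invert, and take the angle of the last sample.
4. Assess targeting at onset by averaging exp(i × (measured − target)) over trials, in radians. The angle is your bias and the length is your consistency. Around 10° and 0.9 are attainable, though scoring with the headband's own algorithm flatters it.
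5. Report the causal P1 phases, whose means should be close to opposite.
6. Plot causal and zero-phase estimates over time. Watch for a zero-phase amplitude dip and sudden phase swing, most likely in the trough blocks, where evoked and ongoing activity oppose each other.
7. Add the average random-phase response to the muted trials and run both pipelines. If zero-phase estimates converge there too, no reset is needed to produce convergence.

Causal filters lag, so preserved separation mostly reflects prestimulus alpha and cannot prove that it carried on unperturbed. There is no ground truth separating leakage from real resetting. Expect less convergence if responses are weak relative to alpha.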